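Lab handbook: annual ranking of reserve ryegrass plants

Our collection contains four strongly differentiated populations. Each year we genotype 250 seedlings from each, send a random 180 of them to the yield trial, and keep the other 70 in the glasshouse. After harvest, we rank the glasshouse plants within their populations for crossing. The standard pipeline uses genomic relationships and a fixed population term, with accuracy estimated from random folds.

1. Match the candidates' populations to the trial roster. Fixed population terms or principal components can damage ranking when the target population is absent from training, which calls for an intercept-only default and validation on whole omitted populations. Here every population has 180 measured members, so that concern does not apply.
2. Adjust yields for field design, so that favorable plots are not mistaken for good genotypes.
3. Run the standard pipeline with its population term, including trial and glasshouse plants in the relationship matrix. Each population's mean is estimated directly, and dropping the term should make little difference.
4. Use random cross-validation as usual, because randomly hidden plants resemble our randomly reserved ones. Calculate correlations within populations, so that differences in means do not inflate accuracy.
5. Rerun the same folds once with only an intercept. Evidence on structure terms is mixed, and this is a cheap way to confirm the expected tie.
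6. Cross the plants with the highest predicted values in each population, since they offer the greatest expected gain.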